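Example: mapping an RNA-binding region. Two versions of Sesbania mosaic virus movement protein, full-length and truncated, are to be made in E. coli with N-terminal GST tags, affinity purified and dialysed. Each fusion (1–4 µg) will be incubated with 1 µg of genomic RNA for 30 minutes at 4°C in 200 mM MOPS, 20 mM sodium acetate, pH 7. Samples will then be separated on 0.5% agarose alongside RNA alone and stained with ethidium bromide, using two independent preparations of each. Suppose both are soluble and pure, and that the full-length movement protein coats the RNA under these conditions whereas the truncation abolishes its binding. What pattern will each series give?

Ethidium fluorescence reports where the RNA is, and its position depends on the size and charge of whatever migrates with it. Any protein that binds can retard it, so a shift does not by itself identify which part of a fusion is responsible.

One possibility is that GST binds the RNA. To confuse the result, it would have to load enough copies onto a genome of about 4 kb to alter its mobility visibly. GST is a slightly acidic protein with no appreciable general affinity for RNA, so this is unlikely. The truncated fusion also carries the same tag, at a somewhat higher molar concentration for the same mass. Binding through GST would shift both series, whereas an unshifted truncation shows that the tag is insufficient. GST dimerisation may strengthen existing binding, but does not create it.

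A second question is whether there is enough protein to see an effect. Roughly, 1 µg of RNA is 0.7 pmol, and 1–4 µg of a fusion near 60 kDa is 17–67 pmol. That supplies about 25–90 proteins per RNA, enough to match or exceed its mass and slow it substantially. Coating may reduce ethidium staining, so fading could be confused with nuclease damage. However, pure protein and a short, cold incubation make serious degradation unlikely, and it would send material ahead of the free RNA band rather than behind it.

The full-length series should therefore show dose-dependent loss of free RNA, with a slower band or smear and probably material in or near the well at the higher amounts. If binding is cooperative, free and strongly retarded RNA may coexist at the lower amounts. The truncated series should run like RNA alone throughout 1–4 µg. Both preparations should give this contrast, indicating that the deleted region is required for RNA binding.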